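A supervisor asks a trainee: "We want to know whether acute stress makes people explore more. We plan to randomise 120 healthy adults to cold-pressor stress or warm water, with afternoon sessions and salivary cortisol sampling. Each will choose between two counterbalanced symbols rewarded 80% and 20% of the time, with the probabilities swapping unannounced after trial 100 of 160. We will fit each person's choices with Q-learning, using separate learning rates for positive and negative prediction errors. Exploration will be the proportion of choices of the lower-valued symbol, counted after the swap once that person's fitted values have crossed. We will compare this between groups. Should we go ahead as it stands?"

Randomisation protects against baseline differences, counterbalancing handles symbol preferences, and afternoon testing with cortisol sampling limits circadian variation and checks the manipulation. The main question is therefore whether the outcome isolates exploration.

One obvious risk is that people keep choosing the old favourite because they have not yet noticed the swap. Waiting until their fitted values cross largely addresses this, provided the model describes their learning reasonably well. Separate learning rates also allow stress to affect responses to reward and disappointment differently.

But which symbol is the lower-valued one after the crossing? It is usually the old favourite, chosen on most of the first hundred trials. Someone who has registered the losses but keeps returning to it from habit scores exactly like someone sampling it out of curiosity. The crossing shows that fitted values have changed, and says nothing about whether a practised response has faded. Both learning rates act on outcomes, so neither represents repetition for its own sake. If stress strengthens habit, the score could rise with no increase in exploration.

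Separating the two needs choices where they point in different directions. On the plateau before the swap, habit and value favour the same symbol, so choosing the worse one runs against both. A general increase in random exploration should appear there too, whereas habit should add lower-valued choices only after the swap.

The study should not go ahead with this outcome, which risks reporting habit as exploration. Compare the groups on pre-swap plateau choices, and fit the whole session with a slowly updating choice trace alongside the values. Before recruiting, simulate groups differing only in habit or only in randomness to confirm that the analysis distinguishes them.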